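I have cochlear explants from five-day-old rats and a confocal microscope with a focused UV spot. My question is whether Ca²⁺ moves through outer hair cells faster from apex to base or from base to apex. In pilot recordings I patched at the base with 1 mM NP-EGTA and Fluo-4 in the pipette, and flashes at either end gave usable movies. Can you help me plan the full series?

The most valuable change is to leave the cells unpatched and load both compounds as AM esters.

NP-EGTA binds Ca²⁺. Your pipette continually delivers unphotolyzed cage while removing native buffers, so it probably acts as a sink for signals heading toward the base. Spread can become up to about three times slower, and nearly equal speeds can appear to differ twofold. Known concentrations are not worth that distortion.

1. Make separate 4 mM stocks of NP-EGTA AM and Fluo-4 AM in DMSO.
2. Immediately before loading, dilute each to 20 µM in DMEM with 250 µM sulfinpyrazone to limit dye extrusion.
3. Incubate the explants for 40 minutes at 37°C. Rinse three times in L-15 and image straight away at room temperature, using the confocal to reject light from loaded neighbors.
4. Aim a UV spot about 5 µm wide at one end of a cell. Begin near 5 ms, lengthening only until the opposite end responds measurably. Collect both apical and basal flashes.
5. Convert each pixel to (F − F₀)/F₀, where F₀ is its preflash mean, and plot this against axial position and time. Estimate speed as the slope of distance against half-rise time.

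Because intracellular concentrations will be unknown, compare directions within each batch and at similar amplitudes. Weaken the flash if larger responses have longer plateaus, which suggests dye saturation. With passive diffusion, the spatial peak should stay at the flash site. A late peak elsewhere suggests release from stores.

The sink explanation is inferred from limited evidence, esters still add some buffering, and a small real asymmetry is possible. Check any directional difference in your pilot movies against the intact cells before believing it. If you later need currents too, combine ester loading with perforated patch.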